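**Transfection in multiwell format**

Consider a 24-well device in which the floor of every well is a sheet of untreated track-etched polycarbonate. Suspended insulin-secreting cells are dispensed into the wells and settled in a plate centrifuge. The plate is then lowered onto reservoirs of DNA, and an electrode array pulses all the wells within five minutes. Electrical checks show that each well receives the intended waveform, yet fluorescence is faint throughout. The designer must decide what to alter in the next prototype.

The first component to alter is the surface that the cells touch. A plate centrifuge positions cells over pores, just as a tube centrifuge does, but it does not guarantee a seal. When only minutes are available, the speed of adhesion probably governs delivery. Stronger pulses risk injury while leaving poor contact uncorrected, and neither PVP nor fibronectin should be relied upon at this timescale.

The remedy is to deposit roughly 12 nm of alumina on the sheet by atomic layer deposition at 90 °C. The final pore diameter equals the starting diameter minus twice the coating thickness, although narrowing does not account for the large gain in delivery. If the design uses alumina nanostraws, the floor between them should be coated too.

The prototype is tested by giving coated and uncoated wells the same pulses after the same five-minute wait, then measuring labelled plasmid at once. Expression and absolute cell numbers follow at 48 hours. This test matters because the supporting evidence comes from INS-1 cells alone, and the sealing explanation is inferred from how cells spread over hours.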